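If half the β-catenin in a tube gets tagged with ubiquitin without the stimulatory protein APC, adding APC can at most double the yield. Good and poor APC variants therefore crowd together until an enzyme in the reaction is partly inhibited. Any assay running near its maximum compresses differences in this way.

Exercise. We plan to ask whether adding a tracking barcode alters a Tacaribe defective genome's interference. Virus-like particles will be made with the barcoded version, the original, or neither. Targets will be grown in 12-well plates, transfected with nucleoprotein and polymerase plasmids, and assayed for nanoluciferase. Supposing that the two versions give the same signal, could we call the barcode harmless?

Solution. Equivalence is being judged in a strongly driven system, where unequal activities can yield equal outputs. The two genomes stand in for the APC variants, and the helper proteins for the uninhibited enzymes. Even the original will barely inhibit these targets, probably because replication machinery is no longer scarce. A barcode that destroyed interference could therefore pass as harmless.

No inhibitor is needed to open this window. Because overexpressed nucleoprotein and polymerase largely conceal interference, leave them out of the primary targets. Transfer all three supernatants to untransfected cells at 72 hours and read 72 hours later. The control with neither genome must clearly exceed background from polymerase-free producers and respond to dilution. Divide each version's signal by that control, and accept the barcode only if both ratios are similar and clearly below one.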